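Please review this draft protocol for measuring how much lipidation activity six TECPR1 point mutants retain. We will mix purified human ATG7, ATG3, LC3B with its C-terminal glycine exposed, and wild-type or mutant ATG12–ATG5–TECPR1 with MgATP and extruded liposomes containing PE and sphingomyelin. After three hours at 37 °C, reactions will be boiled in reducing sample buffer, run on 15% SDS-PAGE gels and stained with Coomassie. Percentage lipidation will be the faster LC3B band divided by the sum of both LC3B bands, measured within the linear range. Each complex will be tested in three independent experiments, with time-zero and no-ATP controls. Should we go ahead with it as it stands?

Your substrate and membranes suit the question. Exposed glycine removes the need for ATG4, so there is no protease to reverse the reaction, and the liposomes provide both the PE acceptor and the sphingomyelin that TECPR1 recognises. Boiling in reducing buffer should break the ATG7 and ATG3 thioesters, which would in any case run far above LC3B. Coomassie also avoids the unequal antibody recognition of the two LC3B forms.

MgATP does more than permit lipidation, though. ATG7 uses it to make adenylated LC3B, and my recollection is that this species can accumulate in reconstituted reactions and run ahead of unmodified LC3B, close to the lipidated band. I am not certain it would do so on your gels, but both of your controls would miss it, because it requires ATP and incubation. It could give an inactive mutant apparent residual activity. A complete reaction lacking liposomes would reveal it.

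The larger problem is the three-hour endpoint. The complex acts catalytically on a finite pool of LC3B, and such reactions can approach completion within tens of minutes. As an illustration, if wild type has a half-time of ten minutes, a mutant with only a fifth of its activity reaches about 92% of the same plateau by three hours. You would score a fivefold defect as nearly normal. Your concentrations might give slower kinetics, but nothing in the draft establishes that. Staying within the linear range of the stain does not keep the reaction within its own, and three replicates would simply reproduce the plateau.

I would not run it as it stands, because it carries a real risk of making impaired mutants look active. Replace the endpoint with a time course, for example 0, 2, 5, 10, 20, 60 and 180 minutes, and report initial rates relative to wild type at equal complex concentration. Include the no-liposome reaction with ATP to confirm that the faster band you quantify depends on lipid.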